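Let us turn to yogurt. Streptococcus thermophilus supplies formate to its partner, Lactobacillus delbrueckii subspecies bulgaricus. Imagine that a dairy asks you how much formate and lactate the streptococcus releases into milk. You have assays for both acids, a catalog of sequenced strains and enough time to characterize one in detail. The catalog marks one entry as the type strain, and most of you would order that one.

But that label tells you only which strain carries the species name. Consider Gardnerella vaginalis. Its type strain, ATCC 14018, has a premature stop codon in the pyruvate formate-lyase gene and gives no detectable formate. Strain UPII 315-A secretes formate, as its relatives do, and a neighboring anaerobe can consume it. Study the type strain alone and you lose that whole relationship.

Whether your streptococcus has such a defect is something you must find out. Start by naming the enzymes: pyruvate formate-lyase, its activating enzyme and lactate dehydrogenase. Align their genes across the species. Then read each candidate's copies from end to end, looking for stops, frameshifts and missing pieces, because a similarity search will happily match a dead gene.

Next, grow three anaerobic cultures per candidate for about two days, assay the acids and subtract uninoculated milk. Healthy growth cannot substitute for that measurement. If several correctly identified strains pass, you may then favor the type strain. Even so, tell the dairy that your yields describe one strain.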